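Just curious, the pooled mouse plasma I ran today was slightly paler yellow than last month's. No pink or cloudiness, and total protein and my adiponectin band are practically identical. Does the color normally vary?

Yes, the color normally varies from nearly colorless to straw yellow. With matching total protein and adiponectin, and no pink or cloudiness, there's no reason to think anything is wrong.

The yellow comes from small amounts of bilirubin and other pigments, so it can shift without any change in protein. The usual reasons are ordinary ones:

- Pigment levels vary with the chow and how recently the mice ate.
- Pools differ in the age, sex or strain of the animals contributing.
- A smaller volume, different tube or different lighting can make the same plasma look paler.

Your protein result also argues against meaningful dilution by anticoagulant, which is the main thing I'd otherwise have checked. Use today's data and carry on with the pool as usual.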